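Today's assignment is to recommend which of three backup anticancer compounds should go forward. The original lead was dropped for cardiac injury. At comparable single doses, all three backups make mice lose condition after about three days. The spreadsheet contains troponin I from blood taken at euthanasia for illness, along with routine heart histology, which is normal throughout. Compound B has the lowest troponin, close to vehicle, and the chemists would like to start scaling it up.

Every troponin value here came from a mouse that was already sick. By then, release can be over while heart damage persists. Compound B might spare the heart, or it might simply finish leaking sooner. The histology cannot settle this, because mouse hearts can look normal under a light microscope even when markers are high. I cannot rank the compounds yet.

I will request groups for each compound at about 24 and 48 hours, while the mice still look well, plus 6–8 hours if we can afford it. Each time needs vehicle mice bled identically, without cardiac puncture. I will also have heart tissue put into glutaraldehyde for electron microscopy.

Whether troponin remains elevated at two days varies between labs, and our chemistry may behave differently again. I will check the window with a time course of the original lead.

Then I can compare each backup with its controls across all the times. A clear rise at any of them counts against it. Scale-up should wait for that comparison.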